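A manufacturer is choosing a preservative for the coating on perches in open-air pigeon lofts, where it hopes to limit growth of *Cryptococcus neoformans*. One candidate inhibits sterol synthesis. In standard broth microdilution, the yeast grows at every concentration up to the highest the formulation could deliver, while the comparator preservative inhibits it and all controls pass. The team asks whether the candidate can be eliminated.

The product will work outdoors, and that determines which test is relevant. An inhibitory concentration describes cells in the atmosphere where they grew. Standard plates grow at about 0.04% CO2, so they can underrate a membrane-directed medicine destined for tissue, where roughly 5% CO2 can sensitize *Cryptococcus*. That error requires a difference between the test atmosphere and the atmosphere of use. An exposed perch sits in ordinary air, just as the plates did, so no such difference exists. Accept the standard result and eliminate the candidate without further incubations.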